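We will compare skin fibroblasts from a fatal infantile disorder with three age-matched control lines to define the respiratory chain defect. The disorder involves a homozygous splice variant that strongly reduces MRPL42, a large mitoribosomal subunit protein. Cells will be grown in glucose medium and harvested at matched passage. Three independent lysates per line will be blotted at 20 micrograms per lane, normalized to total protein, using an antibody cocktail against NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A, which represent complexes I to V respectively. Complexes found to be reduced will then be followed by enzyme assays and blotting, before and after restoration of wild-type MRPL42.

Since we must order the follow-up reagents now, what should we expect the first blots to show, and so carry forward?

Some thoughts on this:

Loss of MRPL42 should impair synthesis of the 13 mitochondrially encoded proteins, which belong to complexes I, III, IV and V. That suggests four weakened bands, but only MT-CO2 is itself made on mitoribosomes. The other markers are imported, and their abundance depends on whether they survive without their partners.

On that basis NDUFB8 should decline, because it depends on a membrane arm containing seven mitochondrially encoded subunits. UQCRC2 and ATP5A tolerate unfinished assembly better, and complex II is entirely nuclear encoded.

That leaves complex IV, whose whole follow-up would hang on MT-CO2. A blot measures accumulated protein rather than working enzyme, but this alone gives no reason to expect the band to be spared. What the set-up cannot reveal, but has been found experimentally in such fibroblasts, is that MT-CO2 sometimes holds at control levels although the enzyme is deficient and its imported subunit COX4 is depleted. Clinical severity does not exclude this. Observations are sparse and vary between disorders, so a low band is informative while a normal one settles nothing.

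The first blots will probably show low NDUFB8, possibly as the only clear change, and MT-CO2 cannot be forecast confidently. The order should cover complex I and IV activity assays for the rescue comparison, with IV retained unconditionally. A separate COX4 blot should accompany the cocktail, and preserved UQCRC2 or ATP5A should not be reported as normal function.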